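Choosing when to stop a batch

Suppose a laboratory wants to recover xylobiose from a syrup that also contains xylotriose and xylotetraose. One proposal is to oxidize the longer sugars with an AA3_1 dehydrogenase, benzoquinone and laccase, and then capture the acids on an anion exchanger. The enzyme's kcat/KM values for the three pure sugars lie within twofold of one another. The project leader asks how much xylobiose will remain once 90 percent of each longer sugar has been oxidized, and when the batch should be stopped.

The yield depends on selectivity in the mixture, so measure that before making a forecast. The constants suggest that most of the xylobiose will be lost, but short assays on pure sugars can underestimate how strongly longer chains are favored. Relying on them could mean discarding a useful process.

1. Prepare triplicate reactions of each sugar alone and of all three together. Use 5 mM of each sugar, 0.2 mM benzoquinone and 10 mM ammonium acetate.
2. Add about 1 mU of dehydrogenase per micromole of reducing ends, with three times that activity of laccase. The mixture thus receives triple the amount of both enzymes.
3. Sample at 1, 3, 7 and 24 hours, moving the times earlier if a pilot runs quickly. Finished reactions conceal any preference.
4. Measure all sugars and acids by hydrophilic interaction chromatography with evaporative light scattering detection, fitting a quadratic calibration for each.
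5. Verify that sugar plus acid is conserved at each chain length. A contaminating hydrolase would remove long chains and could create extra xylobiose.
6. Calculate each fractional conversion f, and then S = ln(1 − fA)/ln(1 − fB), with xylobiose as B. Compare S with the kcat/KM ratio, allowing for error in both.
7. If S is steady, take the value for the slower of the two longer sugars. When that sugar is 90 percent oxidized, the fraction of xylobiose left is 0.1^(1/S). If S drifts, test added acids and read the yield directly from the curves.

The arithmetic shows what is at stake: S = 1 leaves 10 percent of the xylobiose, whereas S = 4 leaves about 56 percent. Do not assume the higher value, because support for enhanced long-chain preference is narrow and largely semi-quantitative. Finally, repeat the time course in the real syrup at the intended dose, and set the stopping time where both longer sugars have reached the target.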